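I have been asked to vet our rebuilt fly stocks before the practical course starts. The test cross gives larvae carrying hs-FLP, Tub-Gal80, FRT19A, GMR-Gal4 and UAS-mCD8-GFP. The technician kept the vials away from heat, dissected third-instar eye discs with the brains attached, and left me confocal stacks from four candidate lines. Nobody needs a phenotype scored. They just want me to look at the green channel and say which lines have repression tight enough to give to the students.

I should pass lines showing a dark photoreceptor field and one green bundle running through the optic stalk into the brain. Bolwig's nerve, the larval optic nerve, is expected to express GFP here despite Tub-Gal80, so demanding total darkness would reject good stocks. I will confirm that the bundle crosses the disc without cell bodies there and ends in the larval optic neuropil. A wholly green photoreceptor field is what would suggest missing Gal80. The evidence for this pattern is limited and qualitative, so I will check it across these unshocked larvae.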